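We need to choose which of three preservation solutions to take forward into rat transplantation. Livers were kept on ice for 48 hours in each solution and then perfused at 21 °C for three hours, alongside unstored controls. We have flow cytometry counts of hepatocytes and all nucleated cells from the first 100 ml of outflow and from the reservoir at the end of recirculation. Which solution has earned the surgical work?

Picking the solution with the lowest hepatocyte share in the first outflow could send the worst preservative to surgery.

To see why, let h(t) and n(t) be the release rates of intact hepatocytes and all nucleated cells. Ignoring losses in the circuit, a sample gives

share = 100 × ∫h(t) dt / ∫n(t) dt,

integrated over its collection period. Moderately injured livers shed hepatocytes immediately, whereas severely injured livers yield theirs later, for reasons still unsettled. An integral that stops at 100 ml can therefore read roughly eightfold lower for the worse organ. Integrating across recirculation captures the late release.

So use the reservoir counts, provided the fluid was mixed and collected before any fresh flush. Calculate 100 × hepatocytes / all nucleated cells for each liver, and report absolute counts because injury also shrinks the denominator. Favor the solution with the lowest group share if it also gives lower aspartate aminotransferase and higher bile output and oxygen uptake. Evidence for this ranking is thin, and only your transplants can show whether it predicts survival.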